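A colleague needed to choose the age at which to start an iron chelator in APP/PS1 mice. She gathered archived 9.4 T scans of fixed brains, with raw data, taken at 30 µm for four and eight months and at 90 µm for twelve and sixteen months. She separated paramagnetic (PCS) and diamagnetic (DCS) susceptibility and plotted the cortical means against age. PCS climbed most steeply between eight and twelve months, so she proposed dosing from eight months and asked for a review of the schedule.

The schedule is not yet supported, because the steepest climb coincides with the change in voxel size. In fixed amyloid-bearing cortex, coarser input to DECOMPOSE-QSM can increase PCS even as |DCS| decreases. The components do not simply fade together, and the altered balance can pass for the onset of iron accumulation. She should rebuild the age curve at one resolution.

First, she should denoise the complex data and discard noisy late echoes, keeping roughly 3–15 ms. Next, she should crop the 30 µm k-space to give 45, 60 and 90 µm data with the field of view unchanged.

The essential step is to reconstruct every dataset afresh through unwrapping, background removal, per-echo inversion and decomposition, using kernels of constant physical size. Binning her finished maps would not reproduce the bias in the older animals' scans.

She should then mask vessels and artifacts in matched cortical regions and graph net susceptibility, PCS, |DCS| and |DCS|/(|DCS| + PCS) against voxel size. The effect has had little testing, so its size must come from these graphs.

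To relate timing to plaque growth, she should segment plaques on DCS and calculate loading as plaque volume divided by cortical volume. Loading at 90 µm may be less than half its 30 µm value. The plaques still detected will be the larger ones, so their means belong apart from regional means.

For quality control, PCS plus signed DCS should roughly reproduce the echo-averaged map, although a wrong split can also pass. Detections need checking against manual labels and amyloid and ferritin stains, since even fine scans miss plaques and PCS is not specific to iron.

Finally, she should replot all four ages at 90 µm. If the climb persists and staining agrees, starting at eight months is defensible. If it flattens or moves, she should choose the starting age again from the matched curve.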